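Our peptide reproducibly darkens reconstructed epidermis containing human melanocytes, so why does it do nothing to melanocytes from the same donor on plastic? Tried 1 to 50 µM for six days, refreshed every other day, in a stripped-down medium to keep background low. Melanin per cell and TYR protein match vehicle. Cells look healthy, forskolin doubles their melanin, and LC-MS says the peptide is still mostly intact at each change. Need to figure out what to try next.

Most likely the peptide acts on keratinocytes, which then signal to the melanocytes or take up more pigment. Your stripped medium may also lack a signal that the peptide amplifies, which forskolin wouldn't reveal.

Test both in one six-day run. Give melanocytes 48-hour conditioned medium from peptide-treated keratinocytes, diluted 1:1, using vehicle-conditioned medium with and without freshly added peptide as controls. Alongside, try the peptide in the epidermis medium, with low αMSH or endothelin-1 (about 1 nM), and in direct co-culture at five to ten keratinocytes per melanocyte.

Activity only in treated conditioned medium suggests a secreted factor, rescue by supplements suggests a missing partner signal, and activity only in co-culture suggests contact or transfer. If all are flat, compare melanocyte counts and Fontana-Masson staining in the treated epidermis.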